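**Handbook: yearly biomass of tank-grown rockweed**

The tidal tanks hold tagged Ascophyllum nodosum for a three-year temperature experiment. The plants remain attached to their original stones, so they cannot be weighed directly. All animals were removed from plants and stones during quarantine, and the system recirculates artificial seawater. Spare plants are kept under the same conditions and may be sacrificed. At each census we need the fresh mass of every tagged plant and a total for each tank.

Use the standard predictor, length times maximum circumference squared. It becomes unreliable on shores where mussels settle among the shoots, because their shells swell the bundle and their threads cannot be pulled apart without breaking the plant. Those shores call for girth taken 2–3 cm above the holdfast. Our stock was cleared of animals and artificial seawater brings in no larvae, so switching would only cost precision.

1. Count everything growing from one holdfast as one plant, so that the unit stays the same between censuses.
2. Record length, L, from the holdfast to the furthest tip. Straighten the shoot gently, since curves shorten the reading.
3. For plants longer than 10 cm, gather the shoots and record the greatest circumference, C. Use a consistent tension, because squaring roughly doubles a small percentage error.
4. Take length alone for plants of 2–10 cm, which are too small to bundle usefully. Just count those under 2 cm, as they weigh almost nothing.
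5. Measure about 200 spare plants in the same way, then cut, rinse, blot and weigh them. Cover the full size range to avoid extrapolating.
6. Fit ln(mass) = a + b ln(L × C²). Give the small plants their own equation in ln(L), since they have no girth reading.
7. Compare slopes before pooling plants from different temperatures or collection sites, because their shapes may differ.
8. Convert predictions back to mass with a bias correction, since simple exponentiation underestimates the mean. For roughly normal log residuals with variance s², multiply by exp(s²/2).
9. Add up the plants in each tank, and divide by its area if tanks of different sizes are to be compared.
10. Measure a handful of plants twice, so that you know how much apparent change comes from handling the tape.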